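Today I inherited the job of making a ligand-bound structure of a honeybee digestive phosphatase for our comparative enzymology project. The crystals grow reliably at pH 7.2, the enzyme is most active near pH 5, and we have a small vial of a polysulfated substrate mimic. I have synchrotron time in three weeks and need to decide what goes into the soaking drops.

I must first measure IC50 at fixed substrate concentration from pH 7.2 to well below 5. The activity optimum cannot tell me where a mimic binds, and 2.5 pH units can weaken inhibition roughly a hundredfold, so simply spiking the growth drop could yield nothing. That pattern is not established for every enzyme, which is another reason to measure. I will then soak and cryoprotect at the most inhibitory pH the crystals can bear, keeping both solutions heavily buffered and nearly saturated with mimic.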